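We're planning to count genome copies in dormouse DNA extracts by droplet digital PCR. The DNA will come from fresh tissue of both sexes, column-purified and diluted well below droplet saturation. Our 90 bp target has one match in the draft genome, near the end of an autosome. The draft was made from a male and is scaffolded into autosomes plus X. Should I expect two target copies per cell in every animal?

Overloaded droplets are the first thing most people would ask about, and your dilution takes care of that. I'd look harder at taking a copy number from a scaffold's name when one of the donor's chromosomes has no scaffold. Its DNA was sequenced with everything else, and pieces can get attached to unrelated neighbours. A unique match doesn't tell you whether the join is right.

Two copies is the likeliest result, and I don't know that your draft has this fault. But if the target is really single-copy Y, you'll get one per male cell and none per female cell. You would underestimate male genomes by half and write off good female extracts.

Assemblies that list no Y can carry megabases of it in their X or autosomes, so measure this locus's linkage first. If DNA reads exist for both sexes, normalise each animal to its overall autosomal depth and inspect windows around the target, zeros included. You want equal depth. Female depth below about 30% of male depth makes it candidate Y, to be confirmed by male-specific PCR, and an intermediate value doesn't clear it. Without reads, run equal masses of DNA from three males and three females. Keep the target if the counts agree, and replace it if females give double or next to nothing.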